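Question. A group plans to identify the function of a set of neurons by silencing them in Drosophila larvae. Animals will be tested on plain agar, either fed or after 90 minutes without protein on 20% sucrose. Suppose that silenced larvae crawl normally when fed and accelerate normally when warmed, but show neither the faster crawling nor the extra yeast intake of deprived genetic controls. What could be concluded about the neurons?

Model answer. A simple motor defect is unlikely, since the silenced larvae can still accelerate when warmed.

The harder issue is that the neurons' function is being read from a treatment with more than one consequence. Blocking a response shows that the cells are needed for it, but leaves open which consequence they were responding to.

Strong sucrose both denies larvae protein and probably dehydrates them. The cells might serve thirst as well as appetite, or lie in a pathway common to several needs. Calling them a circuit through which protein hunger drives searching would overstate the role of protein.

The group could conclude only that the neurons are required for both responses to this diet. In ordinary larvae, the treatment roughly doubles drinking, and plain water restores normal crawling without any protein, so the yeast result cannot explain the speed result.

To go further, test each behavior separately for rescue. In every genotype, compare fed larvae, larvae kept on sucrose, and larvae given 15 minutes on water afterward, measuring speed, drinking and yeast intake. If water abolishes the acceleration in the genetic controls, describe the missing acceleration in silenced larvae as a probable defect in responding to water loss, and report the appetite defect separately.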